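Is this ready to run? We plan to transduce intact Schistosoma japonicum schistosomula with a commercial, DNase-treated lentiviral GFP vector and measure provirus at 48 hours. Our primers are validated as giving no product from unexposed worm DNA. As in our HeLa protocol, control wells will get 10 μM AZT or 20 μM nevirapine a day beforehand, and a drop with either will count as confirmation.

Best answer: Many would worry about amplifying the worm's own retroelements, but your primer validation covers that.

However, your two controls share an assumption, which is that a dissolved drug reaches its target within an intact animal. A single obstacle to delivery could defeat both, and their agreement would look like strong evidence against transduction.

In S. mansoni schistosomula, both can leave provirus at roughly untreated levels despite sequence evidence of integration. Nevirapine needs no activation, so exclusion or export is a candidate cause, though unproven. I'd suspect the same in your species until tested.

Before running, add an equal dose of vector heated at 65°C for two hours. It should give near-background early and late cDNA at your harvest. Arrange junction sequencing too, requiring the vector end and at least 30 uniquely mapped host bases. Keep the drug wells to explore sensitivity, testing the same stocks on HeLa cells. If heating removes the signal and authentic junctions appear, report transduction even if neither drug lowers the reading.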